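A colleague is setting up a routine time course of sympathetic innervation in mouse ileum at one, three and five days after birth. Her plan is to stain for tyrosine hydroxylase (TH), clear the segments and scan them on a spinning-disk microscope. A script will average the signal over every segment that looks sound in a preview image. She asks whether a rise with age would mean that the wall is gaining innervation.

That interpretation needs matching anatomy at every age, which a preview cannot establish. Apparently sound cleared neonatal mouse ileum can have lost outer muscle together with myenteric plexus, and arriving axon bundles shine brightly. This rests on what images show, without a measured size for either error, but changing microscopes removes neither feature.

She should examine a 3D autofluorescence surface of each segment and accept only wall with both plexuses complete. After masking out arriving bundles, mucosa and contents, she should run her script on the remainder and plot TH per retained volume against age.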